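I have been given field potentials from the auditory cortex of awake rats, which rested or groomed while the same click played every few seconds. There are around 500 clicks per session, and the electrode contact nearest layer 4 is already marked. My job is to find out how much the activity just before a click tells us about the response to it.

My first thought is to use onset voltage plus the share of 1–50 Hz power at 1–5 Hz. But that band is a habit from anesthesia, and these rats move between waking states. In awake mouse barrel cortex it can forfeit roughly a third of the predictable variance. I have no direct evidence for rat auditory cortex, so I need to fit the band here and test whether that helps.

For each session I'll withhold 30% of clicks and describe the early response with two principal components, checking that a 25 ms window suits these latencies. Using two-second prestimulus spectra, I'll vary the numerator's lower edge from 1 Hz upward and its upper edge from 5 to at least 40 Hz. Each candidate ratio, with baseline-corrected onset voltage, will predict the component weights, and five-fold cross-validation on the training clicks will pick the winner.

I'll believe an improvement over 1–5 Hz if it exceeds two resampling standard errors on the withheld clicks and shuffling abolishes prediction. Other contacts can wait.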